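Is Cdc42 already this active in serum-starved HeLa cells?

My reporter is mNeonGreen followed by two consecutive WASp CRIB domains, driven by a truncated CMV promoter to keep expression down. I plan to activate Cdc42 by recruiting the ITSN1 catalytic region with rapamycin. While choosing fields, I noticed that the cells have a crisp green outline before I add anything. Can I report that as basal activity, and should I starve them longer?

Don't assume the outline means activity. Back-to-back WASp CRIBs localize to the plasma membrane in unstimulated HeLa cells, and a weak promoter does not prevent it. Repetition may amplify weak phosphoinositide binding, although that explanation is untested and the prelocalization has only been described qualitatively for one construct.

I would spend the time recloning. Put the fluorescent protein between the two CRIBs, or fuse one CRIB to dimericTomato. Either partly prevents the outline. Make a plain single-domain fusion too, compare all three with free fluorescent protein at rest, and reject any with a strong rim.

Next, pick low expressers, since surplus sensor hides relocation. Add rapamycin, image for about five minutes, subtract background, and calculate cytosolic loss as 100 × (1 − after/before). Expect around 15% for one domain, 20% for the sandwich and 30% for the dimer. Check that the membrane-to-cytosol ratio increases, with a membrane marker to rule out shape changes.

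The dimer is the best first choice, but it can bind overexpressed active Rac1. If excluding Rac is crucial, try an N-WASP CRIB sandwich.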